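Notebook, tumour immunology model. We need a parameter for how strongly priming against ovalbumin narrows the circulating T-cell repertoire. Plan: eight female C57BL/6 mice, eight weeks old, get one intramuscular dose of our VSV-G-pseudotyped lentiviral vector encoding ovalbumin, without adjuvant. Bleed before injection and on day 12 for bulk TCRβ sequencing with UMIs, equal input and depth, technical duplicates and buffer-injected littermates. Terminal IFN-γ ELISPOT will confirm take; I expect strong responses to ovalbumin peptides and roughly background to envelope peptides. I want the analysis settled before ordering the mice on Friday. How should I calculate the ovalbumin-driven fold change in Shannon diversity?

Shannon entropy is already logarithmic, so a ratio of two entropies would make an awkward parameter. Exponentiating gives an effective number of clonotypes, and each mouse's fold change becomes exp(H on day 12 minus H at baseline), using natural logs. A small bleed misses most naive clones, but subsampling to equal UMI counts keeps comparisons fair, provided I quote the depth. Day 12 also seems reasonable, since the vector needs time to express before responding cells expand and circulate.

The harder part is calling that change ovalbumin-driven. Buffer-injected littermates account for bleeding, injection and twelve days of ageing, which would suffice if ovalbumin were the only foreign thing delivered. My particles also carry VSV-G, Gag and Pol proteins, and probably human producer-cell proteins and serum residues. They stimulate innate sensing too, which helps explain why I can skip adjuvant. Clones expanding against any of that material will lower diversity, and bulk TCRβ sequences won't tell me what most of them recognise.

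Could the ELISPOT rescue the attribution? I expected background against envelope because the vector doesn't encode it, but incoming protein can still be presented on class II and cross-presented on class I. Even a blank result would cover only IFN-γ producers recognising those peptides, leaving the other antigens untested. Sustained expression and the strong SIINFEKL response in these mice may well make ovalbumin dominant. However, I need a magnitude for the model, and any vector contribution would be built into it. I am confident this design cannot separate the two, though unsure how large the bias would be.

On Friday I'll order eight additional littermates to receive the same vector without ovalbumin, prepared in parallel and matched by p24 dose. I'll calculate each mouse's change in H, averaging technical duplicates, subtract the empty-vector group mean from the ovalbumin group mean, and exponentiate that difference and its confidence limits. That is my parameter, with values below one indicating narrowing attributable to encoding ovalbumin.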